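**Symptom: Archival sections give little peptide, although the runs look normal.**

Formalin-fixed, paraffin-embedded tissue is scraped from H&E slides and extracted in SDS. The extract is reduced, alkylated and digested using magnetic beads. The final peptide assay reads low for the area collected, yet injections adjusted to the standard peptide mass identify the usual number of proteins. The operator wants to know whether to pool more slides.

Blaming the specimens and pooling slides would waste tissue on a loss that is probably avoidable. Exposing H&E lysate to DTT and iodoacetamide can cost as much as four fifths of the peptide, and equal-mass injections conceal the shortfall. Eosin is the suspected cause, though the mechanism is unproven.

**The remedy is to wash the protein on SP3 beads before either reagent is added.** Do not count on washing to repair an extract that is already alkylated.

1. Extract and de-crosslink new material in 2% SDS, 300 mM Tris, pH 8, leaving out both reagents.
2. Clear the lysate and add 10 µg of beads per µg of protein, or 200 µg for a microdissected sample.
3. Mix in 2.5 volumes of acetonitrile, giving about 70%, and shake for 10 minutes.
4. Remove the liquid on a magnet. Rinse twice with 70% ethanol, then once with acetonitrile.
5. Take up the beads in 80 µL of 50 mM ammonium bicarbonate. Reduce with 10 mM DTT at 50 °C for 45 minutes.
6. Let the tube cool. Alkylate in the dark with 20 mM iodoacetamide at 22 °C for 45 minutes.
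7. Incubate overnight at 37 °C with one part trypsin to 50 parts protein, then for four hours with a second, equal dose.
8. Remove lingering SDS by adding formic acid to 1% and then acetonitrile to 95%. Adding the acid first improves recovery. Bind for 10 minutes, rinse with acetonitrile and elute in 2% DMSO.

Support for this remedy is limited to human brain, so verify it with your own tissue and reagents. Take matched stained and unstained sections from several donors through both orders, and assay the peptides by fluorescence. Stained yield divided by unstained yield, for equal tissue, should approach one when washing comes first. Also compare missed cleavages and check that profiles group by donor rather than stain.

Unstained, hematoxylin-only and diaminobenzidine-stained samples can keep the usual order.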